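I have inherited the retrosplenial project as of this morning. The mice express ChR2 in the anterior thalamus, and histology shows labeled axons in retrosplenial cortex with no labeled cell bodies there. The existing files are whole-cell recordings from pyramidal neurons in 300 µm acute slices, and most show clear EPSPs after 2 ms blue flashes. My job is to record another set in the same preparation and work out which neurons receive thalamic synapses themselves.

I should use the standard bath combination of 1 µM tetrodotoxin (TTX) and about 100 µM 4-aminopyridine (4-AP). Dropping 4-AP makes sense in a living animal, where direct EPSPs survive 1 mM topical TTX under strong light. My cells are in slices, where TTX usually silences direct release too, so omitting 4-AP would make connected neurons look unconnected.

I will record a baseline, wash in TTX, confirm that spikes are blocked, and then add 4-AP with TTX still flowing. I will count EPSPs that return as monosynaptic and score the remaining cells as having no detectable direct input.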